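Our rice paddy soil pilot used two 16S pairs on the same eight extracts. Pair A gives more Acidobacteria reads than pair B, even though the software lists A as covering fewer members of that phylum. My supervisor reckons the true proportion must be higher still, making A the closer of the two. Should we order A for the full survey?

Hold the order, because A could be overshooting. A poorly covered phylum becomes overrepresented whenever its local members amplify better than the community average. Measure Acidobacteria, other abundant groups and total bacteria by qPCR in those eight extracts. For each pair, divide each group's read fraction by its qPCR fraction. Ratios consistently above one count against a pair just as low ratios do. Compare the pattern with simple mismatch counts alongside weighted scores, since tentative evidence favours the simple counts. As qPCR can also mislead, confirm a decisive disagreement with a mock community.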